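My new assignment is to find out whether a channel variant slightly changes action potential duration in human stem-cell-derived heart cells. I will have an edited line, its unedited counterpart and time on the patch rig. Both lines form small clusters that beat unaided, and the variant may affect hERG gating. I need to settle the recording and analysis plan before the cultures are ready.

Each beat I record will emerge from a slow diastolic depolarisation, partly opposed by hERG channels that are still closing. If they close faster, the beat can launch from a more positive voltage, which probably changes other currents and its duration. Pacing would equalise rate for me, but it could also trigger beats before that difference appears.

I will therefore begin every recording with a minute or two of free beating and zero holding current. Spontaneous APD90 and paced APD90 will be joint endpoints, corrected for two comparisons. I will pace at 1 Hz, and lower where possible, logging capture because quicker rhythms select for short action potentials.

My averages will cover no fewer than ten successive stable beats. Alongside duration, I want upstroke speed and the voltage just before take-off, since the diastolic trough could look identical. Should the longer-duration line also beat more slowly, I will compare clusters whose cycle lengths overlap.

This explanation rests on little evidence. I will trust it more if the take-off difference vanishes with stimulation and voltage clamp shows faster deactivation.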